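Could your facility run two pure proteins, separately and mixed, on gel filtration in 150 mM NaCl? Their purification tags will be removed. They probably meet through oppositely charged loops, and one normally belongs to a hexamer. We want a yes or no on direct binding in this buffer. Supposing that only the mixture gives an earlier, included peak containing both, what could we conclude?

Most people would first ask whether the tags were sticking together, but yours will be gone.

Your plan also sends a possibly fragile association through a separation, where weakly held partners tend to be shed. With charged interfaces, salt screens the attraction while the column dilutes the proteins. Some such complexes need as little as 5 mM NaCl and largely fall apart at 10 mM. To mislead you, however, that loss would have to hide the interaction or distort a quantity you needed.

You are supposing a visible complex and asking only whether it forms. Much of it may dissociate on the way, but dissociation cannot create a shared, earlier peak that neither protein gives alone. You could conclude that they bind directly in this buffer. Send the three samples, and we will run them at 150 mM NaCl as requested and analyse matching fractions by SDS-PAGE.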